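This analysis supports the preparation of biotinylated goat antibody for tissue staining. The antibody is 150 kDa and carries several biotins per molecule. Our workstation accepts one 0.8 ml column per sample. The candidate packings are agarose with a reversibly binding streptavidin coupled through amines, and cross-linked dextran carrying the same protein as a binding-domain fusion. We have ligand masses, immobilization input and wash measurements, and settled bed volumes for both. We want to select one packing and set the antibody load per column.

Because bed volume is limiting, the primary criterion will be ligand density multiplied by antibodies bound per ligand. Efficiency alone would favour the oriented fusion. However, a fusion can saturate beads at around a third of the density reached by amine coupling, leaving it with about half the capacity despite better access to its pockets.

1. We will calculate immobilized ligand as the amount offered minus the amount left unbound or washed off. Density in nmol/ml will be mg per ml of settled resin × 1,000 ÷ assembled mass in kDa. The fusion's mass will include all anchors and linkers, since comparing milligrams would overstate its contribution.

2. We will predict capacity in mg/ml as density × usable sites × efficiency × 150 ÷ 1,000. We will assume two usable sites per tetramer, because a bound antibody probably obstructs the neighbouring pocket. Initial efficiencies will be 0.5 for agarose and 0.75 for the fusion.

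3. If the dextran is run half saturated to let detached ligand rebind, we will use that working density, which roughly halves its capacity.

4. We will rank the predictions. Under these assumptions, agarose wins whenever its molar density exceeds 1.5 times that of the fusion. The provisional load will be capacity × 0.8 ml × 80%.

5. We will overload a column of each resin, allow 30 minutes of contact, and calculate bound antibody as input minus flow-through and washes. These measurements will replace the predictions.

6. We will assay the eluates, and select the resin with the higher capacity provided that its recovery is adequate. The routine load will be 80% of its measured column capacity.

The starting efficiencies have narrow support and may not hold for antibodies. Sparser coupling or another support could reverse the ranking. Shorter contact will require a new measurement, as will singly biotinylated material, which the fusion resin may hold too weakly.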